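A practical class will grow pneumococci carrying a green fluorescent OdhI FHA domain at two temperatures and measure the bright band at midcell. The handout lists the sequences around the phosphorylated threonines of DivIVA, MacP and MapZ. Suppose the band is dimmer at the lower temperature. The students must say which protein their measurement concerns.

**1. Can the students choose the protein whose sequence best suits the domain?**

No. In pneumococcus, this sensor's localized signal depends on DivIVA phosphorylation, and the motif does not carry that preference with it. When DivIVA and MacP exchange motifs, DivIVA still recruits the sensor, more weakly, while MacP recruits nothing detectable despite being phosphorylated. Residues outside the motif also contribute to recruitment.

**2. Which experiment assigns the band?**

Make one mutant per candidate, changing its phosphoacceptor threonines to alanine. Confirm by anti-phosphothreonine blot that the other substrates remain phosphorylated. Then image the sensor in each mutant alongside wild type. Losing the dominant site erases most or all of the band, whereas losing the others changes little. This identifies the required phosphosite, although recruitment could pass through a partner that depends on it.

**3. What should the class report?**

Expect the DivIVA mutant to lose the band. The students should then describe their temperature comparison as a change in recruitment that depends on DivIVA phosphorylation, and use blots to assess MacP and MapZ.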